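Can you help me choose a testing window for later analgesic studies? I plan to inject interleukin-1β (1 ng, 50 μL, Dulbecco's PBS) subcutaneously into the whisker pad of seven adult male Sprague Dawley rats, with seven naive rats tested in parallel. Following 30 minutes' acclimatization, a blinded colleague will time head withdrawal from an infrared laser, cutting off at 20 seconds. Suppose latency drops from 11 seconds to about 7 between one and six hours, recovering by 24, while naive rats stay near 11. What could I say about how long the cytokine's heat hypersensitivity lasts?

Let's start with what we put in. One nanogram of a 17 kDa protein in 50 μL is roughly 1 nM, enough to activate IL-1 receptors even after considerable dilution in tissue. The free cytokine probably clears within hours, but the prostaglandins and nociceptor changes it induces can outlast it. An effect that persists at six hours and fades overnight therefore makes sense.

Next we should ask whether the injection itself could be responsible, since naive rats receive neither needle nor fluid. Fifty microlitres makes a bleb roughly 5 mm across, but isotonic buffer should largely disperse within an hour or so. To explain our result, that bleb and one puncture would have to cut latency by 4 seconds, about 36%, and hold it there for five hours. A small, early contribution is plausible, but one that large and sustained is unlikely.

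Could the assay be running out of range and hiding the time course? Our 11-second baseline is well below the 20-second cutoff, and 7 seconds is far longer than the fraction of a second needed to withdraw, so we have room in both directions. The steady naive latencies also argue against repeated heating causing the drop, or habituation causing the recovery.

So we could say that heat hypersensitivity after this dose is present by one hour, lasts through at least six, and has resolved by 24, with IL-1β the likely cause. We can't place its end more precisely without readings in the gap, perhaps at 9 and 12 hours. For the analgesic studies, I'd test about two to four hours after injection, timing the drug's peak to fall there, and include a PBS-injected group to measure any small contribution from the injection.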